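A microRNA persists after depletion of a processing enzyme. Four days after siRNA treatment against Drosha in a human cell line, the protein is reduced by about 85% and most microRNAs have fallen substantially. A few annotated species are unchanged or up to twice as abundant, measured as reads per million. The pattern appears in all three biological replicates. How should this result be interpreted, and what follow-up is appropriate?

These species are candidates for Drosha independence, but the apparent increase is probably a normalization effect. When most microRNAs fall, the survivors take a larger share of reads. If the total pool falls fourfold, a species that doubles in reads per million has actually halved. Replicates reproduce this bias faithfully.

True persistence has three main explanations. Some microRNAs bypass Drosha, including mirtrons such as miR-877 and capped precursors such as that of miR-320a. Some annotated species are really fragments of tRNA, rRNA or snoRNA. Others are canonical but unusually stable, or processed efficiently by the remaining 15% of Drosha.

First, check the names against MirGeneDB and inspect the alignments. Use T2T-CHM13 and keep multimappers, because some species, such as miR-1275 and miR-4466, also match transcribed ribosomal repeats largely missing from older assemblies. Precise 5' ends and reads from both arms support a microRNA, hairpin ends at splice sites suggest a mirtron, and ragged reads overlapping abundant RNAs suggest fragments. Then measure abundance by qPCR or sequencing, with spike-ins added to equal cell numbers. Measure the primary transcripts too, since accumulation indicates a Drosha substrate.

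For species that still persist, test DROSHA and DICER knockouts, starting with published HCT116 data, and check AGO loading. Loss in both knockouts indicates canonical processing, loss only without Dicer supports a Drosha bypass, and survival in both with poor loading argues against a microRNA. Whether ribosomal repeats supply the mature RNA is disputed, so if you pursue such a match, delete the annotated hairpin and measure what remains.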